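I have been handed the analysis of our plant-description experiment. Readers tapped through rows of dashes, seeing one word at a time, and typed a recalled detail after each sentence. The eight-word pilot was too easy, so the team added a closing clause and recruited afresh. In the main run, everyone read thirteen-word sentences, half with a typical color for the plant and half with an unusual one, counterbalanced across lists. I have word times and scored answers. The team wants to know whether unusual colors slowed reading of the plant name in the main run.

Each time in this file is the interval between two keypresses, so it reflects both the work of understanding a word and the general pace the reader has adopted. That pace can depend on total sentence length. With a moving window, longer sentences can make identical words about a quarter faster, even ahead of the added material and with recall tested throughout. I would have a confound if one side of my comparison had longer sentences than the other.

Here both color conditions have thirteen words. The clause went onto everything, and the pilot is no part of the question. Length therefore cannot account for a difference between conditions, and the ordinary analysis will do.

First, I will take the main-run data and apply the planned exclusions identically to both conditions. I will extract times for the plant name and the following word, since difficulty often spills over.

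Second, I will take logs, standardize trial number, and code typical as −0.5 and unusual as +0.5.

Third, for each of those two positions I will fit log(RT) ~ color * trial + (1 | participant) + (1 | item), adding the random slopes that the data support. The trial term allows for people speeding up with practice.

Fourth, I will convert the color coefficient b to a percentage with 100 × (exp(b) − 1), and do the same to its confidence limits. A positive value means that unusual colors slowed reading.

Fifth, I will fit a logistic mixed model to recall, with color and trial as predictors. If people speed up while their answers improve, that suggests learning. If their answers deteriorate, I will look into disengagement.

Finally, I will report the color effect as it stands, noting that it was measured in thirteen-word sentences. It needs no length adjustment and no further data collection.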